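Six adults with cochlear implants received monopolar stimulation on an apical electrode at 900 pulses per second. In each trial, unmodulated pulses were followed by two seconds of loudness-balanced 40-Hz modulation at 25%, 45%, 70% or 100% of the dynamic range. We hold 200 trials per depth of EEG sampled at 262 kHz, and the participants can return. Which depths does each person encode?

The recording sums a transient response to the switch, a sustained response to the envelope, pulse artifacts and noise. The transient usually disappears below full depth even when envelope following persists, so fitting its growth gives inflated or undefined thresholds. Measure the sustained part, the 40-Hz steady-state response.

Because the pulses are modulated, their artifact also contains 40 Hz. Your fast sampling keeps each artifact brief enough to cut out. Take the mastoid opposite the implant, referenced to Cz, since same-side channels remain contaminated. Before filtering, draw a straight line from 100 µs before each pulse onset to 900 µs after it.

Any residue could still pass a significance test, but timing exposes it. A signal delayed by τ seconds lags by 360fτ degrees at frequency f. Therefore, record about five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz in every participant, regress unwrapped lag on frequency, and calculate τ = slope/360. Neurons give 30–50 ms, whereas artifact gives almost zero. Phase should also agree across depths without sticking at 0° or 180°. Label contaminated participants unmeasurable.

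Each two-second modulated segment holds 80 whole cycles. Drop the 5% with the largest peak-to-peak amplitudes and take the complex 40-Hz Fourier coefficient of the remaining N. Random-phase noise averages toward zero, while phase-locking displaces the mean. With m and S the mean and covariance of the real and imaginary parts, that displacement is measured by T² = N·mᵀS⁻¹m. Refer F = (N−2)T²/[2(N−1)] to 2 and N−2 degrees of freedom, require p < 0.05, and check that random halves agree.

Report the shallowest significant depth with the noise, SD/√N, flagging failures at deeper modulations. Amplitude grows too little with depth to support extrapolation. Since noise can hide real encoding, the result is an upper bound, and it has not been validated against perception.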